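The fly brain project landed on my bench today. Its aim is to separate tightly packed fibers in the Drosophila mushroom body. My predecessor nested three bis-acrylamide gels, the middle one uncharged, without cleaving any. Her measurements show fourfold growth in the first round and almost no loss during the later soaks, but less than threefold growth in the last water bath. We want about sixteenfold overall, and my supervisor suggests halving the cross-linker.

Since size holds through the soaks, stabilization is working and the shortfall lies in the last swelling. I can think of three causes: too much bis, bad sodium acrylate or gels that have bonded to each other. Cutting bis could leave me with samples too fragile to handle, so I want to test bonding first.

Nothing in her procedure prevents it. A set gel still carries unreacted vinyl ends of bis, fixed where washing can't remove them, and the next polymerization builds them into its own chains.

I'll split a batch of brains. Half will follow her routine. The rest get those ends consumed twice, ahead of the uncharged gel and ahead of the final one. Each time I'll use only water, 0.2% ammonium persulfate and 0.2% TEMED, swirling for 2.5 hours at 37 °C. Any monomer would just grow more polymer. Clearing the initiator takes 30 minutes in 37 °C water and another 30 at room temperature.

This may not be the whole answer, so I'll score final swelling, warping, fiber continuity and label brightness. If nothing improves, I'll try fresh acrylate.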